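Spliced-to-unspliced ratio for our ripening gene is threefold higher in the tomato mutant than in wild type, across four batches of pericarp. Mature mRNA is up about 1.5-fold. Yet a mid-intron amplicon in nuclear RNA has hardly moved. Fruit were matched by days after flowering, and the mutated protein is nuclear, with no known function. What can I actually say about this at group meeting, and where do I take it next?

You can say that the mutant reproducibly shifts the balance towards spliced RNA, consistent with more efficient splicing. If the measurements are comparable, your numbers imply that unspliced RNA has roughly halved. The steady mid-intron signal fits, because that amplicon also detects excised intron, and it gives no hint of increased transcription. You can't yet call the protein a splicing factor.

The main alternative is ripening stage, since fruit of equal age can differ in ripeness. Tag fruit at breaker, compare at breaker and three and seven days later, and check markers such as ACS2, E8 and PSY1. A more stable mRNA could also contribute, but wouldn't explain the loss of precursor.

First, use your existing nuclear RNA to measure both exon-intron boundaries, the spliced junction and the mid-intron together, with random priming, no-RT controls and two references such as CAC and Expressed. Lower boundaries with a steady interior would support faster splicing. Include another intron and a couple of unrelated genes to test specificity.

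If the effect survives stage matching, check transcription by Pol II ChIP or nuclear run-on, then use rRNA-depleted RNA-seq to see how widespread it is. For the meeting, plot spliced and unspliced separately for each batch, so people can see which one drives the ratio.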